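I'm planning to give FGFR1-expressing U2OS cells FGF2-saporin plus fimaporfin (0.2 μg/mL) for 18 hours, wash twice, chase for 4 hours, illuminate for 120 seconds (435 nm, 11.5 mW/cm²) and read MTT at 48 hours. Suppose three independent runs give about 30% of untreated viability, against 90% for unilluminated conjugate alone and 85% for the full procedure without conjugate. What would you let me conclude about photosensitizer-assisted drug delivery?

Let's start with what we would expect if the two treatments simply acted independently. The conjugate leaves 90% viability and fimaporfin with light leaves 85%, so together they should leave about 77%. We see 30%, roughly two and a half times less.

Could the blue light be responsible without the photosensitizer? We are delivering 11.5 mW/cm² for 120 seconds, or about 1.4 J/cm², which is a mild dose. Any direct harm is already included in the 85% control. Light might instead change the conjugate's uptake or activity, and we have no arm that tests exactly that. However, neither FGF2 nor saporin absorbs appreciably at 435 nm, and the cell's own weak absorbers would have to turn a 10% conjugate effect into one of about 65%. That is unlikely, whereas fimaporfin absorbs strongly here and sits in the endosomal membranes that confine the conjugate.

We should also ask whether MTT is just registering a temporary metabolic dip. After 48 hours, and with the light-treated control at 85%, transient photochemical stress is a poor explanation for so large a gap, although MTT cannot separate cell death from growth arrest.

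So we can conclude that fimaporfin plus light substantially enhances the effect of FGF2-saporin in these cells, well beyond their independent toxicities, as expected for photochemical internalisation. Endosomal release is the likeliest mechanism, though we have inferred it from viability, and any claim of FGFR1 selectivity would need a receptor-negative or competition comparison.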